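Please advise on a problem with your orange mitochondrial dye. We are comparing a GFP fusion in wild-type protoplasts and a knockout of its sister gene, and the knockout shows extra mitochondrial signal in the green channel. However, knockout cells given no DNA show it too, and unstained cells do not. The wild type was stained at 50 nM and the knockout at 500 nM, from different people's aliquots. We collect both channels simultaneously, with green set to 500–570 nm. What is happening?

The extra signal is almost certainly the orange dye bleeding into your green channel. It appears without DNA, so it isn't GFP, and it disappears without staining, so it isn't autofluorescence. Orange mitochondrial dyes typically peak near 575 nm and emit appreciably below 570 nm, inside your green window. The knockout received ten times more dye, which would explain the apparent genotype difference.

Stain both genotypes at 50 nM from one fresh aliquot, using the same cell density and incubation time (15 to 30 minutes is typical), then wash twice in your usual osmotic buffer. Narrow the green window to about 500–530 nm and scan sequentially, exciting GFP at 488 nm with the orange laser off, then the dye at 543 or 561 nm, collecting around 575–620 nm. Switching by line keeps moving mitochondria aligned. Make both optical changes, because 488 nm also excites the dye weakly.

The quickest check is to image stained, no-DNA knockout cells and switch off the orange laser. If the green signal drops sharply, bleed-through is confirmed, and narrowing the window should remove most of the remainder. If some persists, run an emission scan with 488 nm excitation. A peak near 575 nm means ordinary spillover, so try 25 nM. A separate green peak suggests degraded or photoconverted dye, so use fresh stock and minimize illumination. If the knockout still stains more brightly under matched conditions, it may differ in dye uptake or membrane potential.

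For the repeat, include dye-only, GFP-only and unstained untransfected cells of each genotype, all imaged at identical settings. The GFP-only cells answer your biological question most directly, since any real mitochondrial relocation should be visible without dye. If crosstalk remains troublesome, use spectral unmixing or a mitochondrially targeted mCherry. Far-red dyes are less convenient in green protoplasts because they overlap with chlorophyll.

Don't use the existing images to compare localization, as the spillover could also be hiding a real signal.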